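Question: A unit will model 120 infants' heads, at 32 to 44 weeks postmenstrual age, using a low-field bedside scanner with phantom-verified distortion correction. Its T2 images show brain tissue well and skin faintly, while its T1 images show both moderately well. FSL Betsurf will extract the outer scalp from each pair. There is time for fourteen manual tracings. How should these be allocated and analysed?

Model answer: Geometric distortion is the familiar concern with such scanners, but the correction has been verified. The unexamined choice is the merging of two views that differ in how well they reveal the target. A poor view can degrade a good one, and a validation that examines only the merged output cannot reveal that using less would have been better.

The faint skin on T2 could draw these surfaces away from the edge visible on T1. If the tracings yield only a pooled mean for the planned pipeline, the unit may approve 120 models with avoidable local faults. Spending them all on the smallest babies would also be unwise, because on conventional neonatal MRI the disadvantage extends across this whole age range.

On those conventional scans, adding T2 can more than double Betsurf's 95th-percentile scalp error, probably owing to weak contrast, while T1 thresholding gives much smaller worst errors than either Betsurf option. At low field this is only a suspicion, so the tracings should be arranged to settle it before the cohort is processed.

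Trace three infants at each of four ages, and use the remaining two tracings for repeats by another rater. Against these references, score automatic T1 thresholding, T1-only Betsurf and paired Betsurf. Measure nearest-boundary distances both ways, and plot each infant's mean, 95th percentile and maximum against age. Where means are close, let the tail errors decide, admitting T2 only if it shows a benefit.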